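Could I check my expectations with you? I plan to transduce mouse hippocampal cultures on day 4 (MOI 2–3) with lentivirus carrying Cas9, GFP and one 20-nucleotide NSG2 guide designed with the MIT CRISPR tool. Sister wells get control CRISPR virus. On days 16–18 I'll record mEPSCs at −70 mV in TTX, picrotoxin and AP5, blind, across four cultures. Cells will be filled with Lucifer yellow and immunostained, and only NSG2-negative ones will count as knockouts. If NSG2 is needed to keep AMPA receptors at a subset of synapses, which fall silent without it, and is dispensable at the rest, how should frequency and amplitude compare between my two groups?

I start from what each measurement reports. At −70 mV with these blockers, frequency reflects how many synapses have functional AMPA receptors and how often they release, while amplitude reflects the response at those synapses. A silent synapse contributes no events, so it drops out of the average without pulling it down. Transducing on day 4 leaves about two weeks for editing and protein loss, and the staining excludes cells that kept NSG2.

I wonder whether the guide could also cut the related gene NSG1, which influences AMPA receptor recycling and wouldn't be checked by an NSG2 stain. To matter, it would need a nearly matching site beside a PAM, cut efficiently in many recorded cells. These paralogues have diverged enough that a given 20-nucleotide stretch will usually carry several mismatches, and the design tool searches for exactly such sites. Unless NSG1 appears in the guide's off-target list, I consider this unlikely.

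I also consider compensation. An MOI of 2–3 could transduce most of the culture, so reduced excitation might prompt the surviving synapses to scale up. That would require a substantial, sustained fall in firing, and a partial loss of inputs can also be buffered by changes in inhibition and excitability. Some scaling is possible, but I wouldn't predict a clear amplitude shift, and larger events would not replace those missing from silent synapses.

I therefore expect lower mEPSC frequency in the NSG2-negative neurons, with longer inter-event intervals and essentially unchanged amplitude compared with control virus. The drop should roughly track the share of events those synapses normally supply, so silencing a third of otherwise typical synapses would cut frequency by about a third. That pattern would fit your hypothesis, although fewer synapses or reduced release could also produce it.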